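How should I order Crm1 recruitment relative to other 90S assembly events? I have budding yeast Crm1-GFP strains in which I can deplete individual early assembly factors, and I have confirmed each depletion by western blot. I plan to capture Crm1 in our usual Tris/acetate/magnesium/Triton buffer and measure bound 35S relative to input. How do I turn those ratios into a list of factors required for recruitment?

Compare each depleted culture's ratio with its undepleted counterpart, but first make sure there is a signal to lose. Although your buffer works for ordinary assembly factors, it can reduce every pre-rRNA in a Crm1 pulldown to background, 35S included. You would then be ranking noise.

Make 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, plus protease and RNase inhibitors. Add 500 µl to 250 µl of cleared extract containing 15 A260 units, with NP-40 Alternative at 0.2% final. Incubate with 25 µl of anti-GFP beads for two hours at 4°C, then wash four times in the phosphate buffer with 0.2% detergent. You do not need GTP-locked Ran.

Undepleted cells should show 35S, 27S and 20S above an untagged control. If Crm1 comes down without its known pre-40S and pre-60S cargoes in those cells, missing 35S tells you nothing. Support for this recipe is only qualitative, so compare both complete buffers on one undepleted extract before starting the series.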